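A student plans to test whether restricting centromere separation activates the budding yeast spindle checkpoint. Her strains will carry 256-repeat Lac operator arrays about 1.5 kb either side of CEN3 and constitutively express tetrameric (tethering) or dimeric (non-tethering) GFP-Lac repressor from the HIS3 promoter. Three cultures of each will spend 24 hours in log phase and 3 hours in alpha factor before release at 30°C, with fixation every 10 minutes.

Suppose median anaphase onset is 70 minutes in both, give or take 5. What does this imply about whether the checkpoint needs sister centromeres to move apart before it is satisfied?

If the checkpoint required centromere separation, tethering should delay anaphase, since even one unsatisfied chromosome can hold it back.

Could growth have selected checkpoint mutants that hide a delay? A hypothetical 30-minute delay in a 90-minute cycle would enrich them only about 16-fold in 24 hours, negligible from a starting frequency of roughly one in a million. Even the extra generations of strain construction would leave them a small minority. Takeover would require a severe arrest, which should be conspicuous as poor recovery of transformants.

The matching times therefore imply that, to the extent the tether holds them together, sister centromeres need not move visibly apart to satisfy the checkpoint.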